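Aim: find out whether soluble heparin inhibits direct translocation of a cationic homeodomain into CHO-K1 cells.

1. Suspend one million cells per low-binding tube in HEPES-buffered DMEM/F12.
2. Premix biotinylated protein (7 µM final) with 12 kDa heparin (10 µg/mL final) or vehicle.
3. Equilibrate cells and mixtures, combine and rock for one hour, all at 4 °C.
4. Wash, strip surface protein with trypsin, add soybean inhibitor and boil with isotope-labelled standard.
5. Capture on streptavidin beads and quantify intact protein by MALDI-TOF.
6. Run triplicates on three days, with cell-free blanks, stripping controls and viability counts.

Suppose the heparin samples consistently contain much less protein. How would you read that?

The first question is whether the signal represents direct translocation. Cells and mixtures are chilled before they meet, so endocytosis should be largely suppressed throughout. Surface binding is a more serious alternative, because heparin could simply reduce the protein stuck to the outside. However, trypsin cleaves exposed lysine- and arginine-rich protein readily, only intact protein is counted, and the stripping controls test for any residue.

Heparin might also impair capture or ionisation. Most is washed away, and the labelled standard, added before capture, should experience the same losses as the analyte, preserving their ratio. Insoluble complexes could pellet with the cells or resist trypsin, but that would tend to raise the signal, and the cell-free blanks should expose it. Viability counts address differences caused by damaged cells.

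The dose deserves a check, since 10 µg/mL heparin is about 0.8 µM, or one chain per eight protein molecules. That looks too little to matter, but each chain carries roughly 70 negative charges and can bind several proteins. As a rough estimate, this gives 60 µM negative charge against 70 µM positive charge for a homeodomain with a net charge near ten. Substantial inhibition is therefore plausible. Sequestration in solution would not be an artefact here, because it is one way soluble heparin could inhibit entry. It would only undermine the further claim that cell-surface heparan sulfate is required, which lies outside the stated aim.

The experiment should go ahead as planned. Provided the controls are clean, the lower signal can be read with fairly high confidence as inhibition of direct translocation at 4 °C, probably because heparin binds the protein and reduces its availability to the cell surface. The risk that a measurement artefact explains the decrease appears small.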